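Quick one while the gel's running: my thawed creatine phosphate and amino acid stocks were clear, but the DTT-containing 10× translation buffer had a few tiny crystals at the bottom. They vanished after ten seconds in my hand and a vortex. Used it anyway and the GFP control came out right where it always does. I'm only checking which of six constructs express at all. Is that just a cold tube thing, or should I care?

Yes, it's just a cold tube thing. Salts and other components concentrate as a 10× buffer freezes, and a little can crystallise out. Yours redissolved straight away and the GFP control was normal, so you can read the six constructs as they come.

Keep using the buffer, and warm and vortex it until clear before pipetting, as you did, so that everything is at the right concentration. I would only replace it if the crystals stopped dissolving or the GFP signal began to fall.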